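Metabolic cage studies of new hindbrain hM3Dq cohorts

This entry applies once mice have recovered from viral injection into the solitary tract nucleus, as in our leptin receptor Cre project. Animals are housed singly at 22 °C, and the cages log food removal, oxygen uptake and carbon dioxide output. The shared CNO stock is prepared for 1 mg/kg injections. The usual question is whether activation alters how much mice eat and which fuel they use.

1. Dilute the stock to test 0.03, 0.1 and 0.3 mg/kg alongside 1 mg/kg and vehicle. Full-strength activation can cause torpor-like suppression that imitates appetite and fuel effects.
2. Check body temperature before injection, then 2 and 24 hours later, and plot expenditure hourly. Suppression can be brief.
3. Adopt the lowest effective dose that leaves both unchanged, so that general slowing does not inflate your results. If none qualifies, report the effects jointly.
4. Repeat for each preparation, because thresholds probably depend on circuit and receptor expression.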